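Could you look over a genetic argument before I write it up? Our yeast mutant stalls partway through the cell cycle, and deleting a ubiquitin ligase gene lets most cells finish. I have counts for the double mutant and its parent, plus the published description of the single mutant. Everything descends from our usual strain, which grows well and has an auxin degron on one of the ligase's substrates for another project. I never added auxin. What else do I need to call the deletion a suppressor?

Counts like yours can arise because the deletion suppresses the arrest, because the degron does, or because both are needed. A degron can lower its protein as much as tenfold without auxin or even TIR1. Healthy cells may tolerate a shortage that transforms a mutant, so sharing a parent cancels nothing. Your tagged protein is a substrate of the ligase, which makes it a particular suspect.

Build the tagged single mutant and the untagged double first. Then complete the set, scoring wild type, both singles and the double, with and without the tag, in independent cultures. Blot uninduced, stage-matched samples with an antibody against the substrate itself, since anti-tag antibodies miss the untagged reference.

Within each background, subtract the original single mutant's completion fraction from the double's. Rescue that survives removing the tag belongs to the deletion. Rescue in the tagged single makes the tag a suppressor, and rescue requiring both changes is a joint effect. Many tags are harmless, so if levels and mutant phenotypes match, write it up as planned.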